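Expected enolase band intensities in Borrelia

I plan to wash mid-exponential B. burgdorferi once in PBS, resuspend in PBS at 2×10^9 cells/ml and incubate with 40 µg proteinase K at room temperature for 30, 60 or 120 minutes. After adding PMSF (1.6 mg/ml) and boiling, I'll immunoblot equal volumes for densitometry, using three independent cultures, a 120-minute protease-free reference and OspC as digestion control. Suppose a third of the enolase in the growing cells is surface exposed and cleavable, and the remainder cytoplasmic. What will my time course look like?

Protease shaving works best on sturdy bacteria with firmly anchored surface proteins. It relies on the envelope staying sealed and on the target staying with the sample until digestion. Borrelia has a fragile outer membrane without the usual lipopolysaccharide, and enolase has no membrane anchor, so both assumptions deserve a look.

Washing and two hours in PBS could breach some outer membranes. That would expose periplasmic proteins, but your protected enolase is cytoplasmic and still sits behind the inner membrane. To pull the remaining signal from 67% down to 50%, about a quarter of the cells would have to lose both barriers. That is unlikely for mid-exponential cells after one gentle wash at room temperature. Reprobing for FlaB is a convenient check on gross envelope damage, since OspC only tells you that the protease worked.

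You could also lose loosely attached enolase in the wash. Losing half of the surface pool would raise the plateau to 80% of the reference, but a single wash at physiological salt and pH is mild, and nothing here suggests stripping on that scale. Anything shed during the incubation stays in the tube, and because you boil the suspension without another spin, it still counts in your reference. Your PMSF, about 9 mM, should be ample to stop digestion before lysis.

I would expect the enolase band, at about 47 kDa, to fall to roughly two thirds of the protease-free reference and then level off. Most of the drop will probably occur by 30 minutes, with the 60 and 120 minute lanes both at roughly 65 to 70%, although the exact rate depends on your reaction volume and how readily enolase is cleaved. OspC should largely disappear, while enolase remains a clear band whose modest decrease is best seen by densitometry.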